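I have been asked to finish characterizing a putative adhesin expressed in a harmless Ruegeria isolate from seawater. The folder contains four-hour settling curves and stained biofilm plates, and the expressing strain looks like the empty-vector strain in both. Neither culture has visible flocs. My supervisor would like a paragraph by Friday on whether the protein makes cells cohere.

So far I can only write that it did not promote aggregation in suspension or biofilm formation under these conditions. Settling needs cells to stick when they happen to meet, and staining needs them to attach to a well. Neither tells me whether they become hard to separate once pressed together.

I'll dilute late exponential cultures to OD600 0.5 in growth medium and spin 5 mL in identical 15 mL tubes at 3,200 × g for 5 minutes at 4 °C. The pellets must stay intact under their supernatant, because resuspending would erase what I want to measure. I'll roll the tubes at 33 rpm at room temperature, reading three 100 µL samples from the top at 0, 30, 45, 60, 90 and 120 minutes.

Three independent experiments will give three areas under the OD curve per strain, which I'll compare by ANOVA with Tukey's test. Smaller areas would suggest stronger cohesion without proving direct binding. These settings have had little testing, so I should check that my control disperses over several readings.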